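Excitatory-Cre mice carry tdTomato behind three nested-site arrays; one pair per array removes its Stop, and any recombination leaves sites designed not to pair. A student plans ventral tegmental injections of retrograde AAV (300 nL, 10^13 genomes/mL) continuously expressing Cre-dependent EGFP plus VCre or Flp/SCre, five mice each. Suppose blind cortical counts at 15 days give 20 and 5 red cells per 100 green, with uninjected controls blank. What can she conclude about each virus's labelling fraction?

The VCre virus labels about 20%, and the Flp/SCre virus about 5%, of the excitatory cortical projection neurons that each transduces, a roughly fourfold difference. EGFP marks infected, Cre-positive cells, so counting red per green largely corrects for differences in injection and uptake. Blank controls show that tdTomato needs the virus. Continuous recombinase expression might seem likely to push both fractions towards 100%, but that would require repeated attempts at removing a Stop. Here, the first recombination in each array either removes it or leaves it beside incompatible sites. Each array therefore gets one chance, and further enzyme exposure should not turn cells that retained a Stop red.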